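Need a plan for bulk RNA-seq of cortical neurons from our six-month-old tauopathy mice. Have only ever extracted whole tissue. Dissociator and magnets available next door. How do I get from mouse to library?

I'd sequence NeuN-sorted nuclei, because adult neurons survive dissociation poorly and diseased ones may be lost preferentially. Aim for six mice per genotype, using sex-matched littermates and balanced batches, and practice on two spare animals.

Dissect cortex on ice and snap freeze it. Dounce 50 to 100 mg in 2 mL of cold nuclei buffer containing 0.1% NP-40 and 0.2 U/µL RNase inhibitor. Filter at 40 µm, spin at 500 g for 5 minutes, and remove myelin through iodixanol or sucrose. Stain with fluorescent anti-NeuN for 30 to 45 minutes in PBS with 1% BSA and RNase inhibitor, add DAPI, and sort 50,000 to 100,000 positive singlets into TRIzol LS.

Extract with DNase treatment and check yield on a Pico chip. Low RIN values are normal for nuclei. Put 1 to 10 ng into a low-input total RNA kit, such as SMARTer Stranded Pico, sequence 30 to 40 million read pairs, and count intronic reads too.

If you need cytoplasmic RNA or lack a sorter, use next door's equipment with Miltenyi's Adult Brain Dissociation and Neuron Isolation kits on fresh cortex. Yield and purity vary between labs, so first measure RNA and check by qPCR for glia and endothelium (Cldn5), which can escape depletion. If endothelium persists, try 10 µL of CD31 MicroBeads with the anti-biotin beads. For oligodendrocytes (Olig2), try prior anti-O4 depletion. Recheck the markers, and use the low-input kit if RNA is scarce.

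Fix the opposite hemisphere for tau staining and neuron counts, since losing a neuronal subtype can masquerade as altered expression.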